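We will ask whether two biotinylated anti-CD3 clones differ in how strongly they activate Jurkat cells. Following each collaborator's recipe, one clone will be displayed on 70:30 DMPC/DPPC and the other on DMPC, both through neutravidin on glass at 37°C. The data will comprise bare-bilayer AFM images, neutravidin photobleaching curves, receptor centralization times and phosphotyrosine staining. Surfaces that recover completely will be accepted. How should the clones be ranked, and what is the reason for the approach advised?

Recovery curves arise as unbleached protein replaces bleached protein. Their final level gives the mobile fraction, and their rate gives the diffusion coefficient. Accepting surfaces on level alone would miss that neutravidin moves about 15% more slowly on 70:30. Jurkat receptors also centralize later on that mixture, and tyrosine phosphorylation is weaker, so a surface effect could pass for a clone effect.

The cause is unsettled. Sparse imaging on a wafer shows nanoscale features appearing after neutravidin coupling, which bare scans cannot reveal. They could be gel domains that obstruct movement, or protein clusters, with the extra DPPC explaining the slowing. Their presence on glass isn't established. Our plan depends on neither explanation.

1. We will match support and anchor fraction, and verify comparable loading by fluorescence.
2. We will fit both mobility measures from replicate curves at 37°C, using coated DMPC as the reference, and report deficits beyond replicate scatter.
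3. Any claim of nanoscale uniformity will require AFM before and after coupling at 37°C.

We will put both clones on DMPC and rank them from that comparison.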